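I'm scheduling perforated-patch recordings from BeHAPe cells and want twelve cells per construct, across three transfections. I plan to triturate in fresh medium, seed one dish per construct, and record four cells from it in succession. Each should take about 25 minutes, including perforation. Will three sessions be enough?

Your count assumes that cells emerge from handling unchanged. Cells often react to a procedure in ways that lower their performance. Primary vascular cells, for instance, express plasmids poorly, probably because the introduced DNA triggers their defences. Here, dispersal and waiting in bath will probably leave you short of recordings.

BeHAPe cells bleb and seal badly after fresh medium or shear, and stay in good shape for only about 30 minutes in bath. Budget one cell per dish, with spares. Start conditioned medium over a week ahead. Lift with Versene the day before recording, disperse through 10 µm mesh with minimal pipetting, and keep the cells in conditioned medium. Perforated-patch yield is unknown, so book sessions only after a pilot shows what fits within that half hour.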